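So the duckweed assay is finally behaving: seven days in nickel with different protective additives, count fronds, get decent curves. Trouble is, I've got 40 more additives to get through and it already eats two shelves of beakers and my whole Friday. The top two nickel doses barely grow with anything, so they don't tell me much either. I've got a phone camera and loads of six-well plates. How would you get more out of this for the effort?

I'd screen all 40 at a single nickel dose in the six-well plates, measure frond area from photos, and save full curves for the hits.

Choose the dose that cuts growth by about 60 to 70%, which leaves room to see a rescue. Put one three-frond colony in 8 to 10 ml per well. Two concentrations of each additive in duplicate comes to 160 wells, or 40 plates with a nickel-only and an untreated well on each. Split that over two weeks, one replicate per week.

Photograph on days 0, 3 and 7, lids off, with the phone fixed above a light pad and a ruler in view. A Fiji colour threshold macro can measure green area in bulk. Calculate relative growth rate from each well's own starting area, so you needn't match colonies carefully.

First, run one nickel curve in plates beside your beakers, counting fronds too, since the smaller volume can shift the effective dose. If day 3 or 4 already separates the doses, shorten the assay, which also prevents crowding. Keep lids on, shuffle positions and don't stack the plates.

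Take the best five or so into full curves, dropping your top two doses and adding additive-only controls. Check the pH of those media, and remember that chelators may protect simply by keeping nickel out of the plant.

If survival matters as well as growth, keep one top dose for those hits, since an additive might keep fronds alive without letting them grow. To check, rinse them after the last photo, move them to plain medium, and compare regrowth four to seven days later with nickel-only fronds handled the same way.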